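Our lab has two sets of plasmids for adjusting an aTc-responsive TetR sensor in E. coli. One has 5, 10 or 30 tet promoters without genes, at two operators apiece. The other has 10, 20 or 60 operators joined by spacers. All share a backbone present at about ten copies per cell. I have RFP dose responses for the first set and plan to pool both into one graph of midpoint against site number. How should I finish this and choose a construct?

A dose response reflects how much TetR the extra sites actually hold, and bare operators hold more than equally numerous operators inside promoters, including promoters without genes. Pooling would blur that difference, so draw a separate line for each set.

1. Multiply repeats by operators per repeat by plasmid copies. Your matched pairs have about 100, 200 and 600 sites per cell.
2. Measure both sets together, with the empty backbone as zero. Extend the aTc series downward, since each bare array should respond earlier than its partner, leak more and show less fold induction.
3. Fit RFP = αk + kIⁿ/(Kⁿ + Iⁿ), with dose I, leak αk, amplitude k, midpoint K and steepness n. Leave K unreported if a curve is almost flat.
4. Graph K, leak and fold induction, (1 + α)/α, against sites. Relative potency is the promoter-site count divided by the bare-site count giving the same effect. Measure it yourself, as the ranking has little testing across strains and backbones.
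5. Take the shortest array that reaches your target midpoint with tolerable leak, and verify it by digest after passaging.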